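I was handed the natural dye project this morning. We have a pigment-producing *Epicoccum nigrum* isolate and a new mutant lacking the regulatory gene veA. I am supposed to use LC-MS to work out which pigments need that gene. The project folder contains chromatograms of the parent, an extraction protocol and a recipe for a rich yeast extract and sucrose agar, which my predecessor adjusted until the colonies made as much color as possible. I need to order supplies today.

That recipe was tuned for yield alone, and a medium that pushes production may let a pathway run without its regulator. *Aspergillus niger* does this: yeast extract sucrose agar hides LaeA requirements that Czapek yeast autolysate (CYA) agar exposes. I cannot assume the same for my fungus or gene, so I will pilot both strains on our recipe and on CYA. I will compare pigment peaks within each medium and favor the one where the parent produces and the mutant falls short. Pigments missing from both strains will stay marked as untested.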